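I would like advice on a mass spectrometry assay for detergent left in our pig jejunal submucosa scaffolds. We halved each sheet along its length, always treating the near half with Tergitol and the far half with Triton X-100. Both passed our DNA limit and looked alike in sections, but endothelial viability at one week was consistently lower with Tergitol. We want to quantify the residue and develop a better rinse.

Viability readings like yours reflect both the detergent and the tissue beneath the cells. Lengthwise halving can separate smooth submucosa from wrinkled, where endothelial survival may be tens of points lower despite similar DNA and histology. Your gap therefore cannot rank the detergents, even tentatively.

Postpone the residue assay and examine photographs or offcuts for texture. Repeat with both detergents randomized within each region of each pig, and compare day-7 viability region by region. This also checks the regional effect, for which evidence is limited. Pursue residues only if Tergitol still loses on matching tissue.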